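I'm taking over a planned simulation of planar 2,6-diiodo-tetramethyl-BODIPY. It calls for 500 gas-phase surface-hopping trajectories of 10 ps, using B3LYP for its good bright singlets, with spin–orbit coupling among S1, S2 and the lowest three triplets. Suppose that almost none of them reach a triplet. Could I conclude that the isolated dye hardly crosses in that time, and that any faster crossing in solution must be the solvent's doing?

Poor sampling is what most people would ask about, but 500 trajectories are plenty to reveal a channel taking even a few percent.

What bothers me is reading an absence from a truncated model. A route can't appear if the states that provide it were never admitted, and a cutoff in energy can exclude states whose coupling more than makes up for their distance.

My five states are likely all ππ*, linked by a few cm⁻¹. Large coupling needs a change between perpendicular p orbitals on one iodine, which is what the lone-pair nπ* states offer, some 2 eV above S1. I could therefore be crediting the solvent with something that I had deleted from the molecule. Nor can I just ask B3LYP for more roots. These are charge-transfer states, and it underestimates them by upwards of 1 eV, which would exchange too little mixing for too much.

A null result will be worth interpreting only with those partners present and at the right height. I'll start with ADC(2) on about ten singlets and ten triplets, extending until I see the nπ* states of each iodine and the first C–I σ* states. I'll match M06-2X and Tamm–Dancoff BHLYP to that list by orbital character, and keep a functional only if it places both families reasonably, tolerating a high S1. The coupling table will then set the size of the dynamics, which I expect to be near six excited singlets and ten triplets.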